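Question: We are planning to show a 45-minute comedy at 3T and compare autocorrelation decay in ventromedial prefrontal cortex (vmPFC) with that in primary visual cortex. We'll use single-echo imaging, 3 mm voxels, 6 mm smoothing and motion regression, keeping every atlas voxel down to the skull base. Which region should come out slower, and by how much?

Best answer: You're comparing one readout across sites with different measurement baselines. Whenever the baseline contributes to the readout, it gets counted as part of the effect. People who gauge protein compaction inside ribosomes by chemical labelling face this too. Each construct has its own maximum labelling, possibly from shielding, so an extended chain can pass for a compact one.

Your uneven baseline is signal quality, which drops near the sinuses. Expect vmPFC to look slower, but some of that gap could be artifact: its noisiest voxels can have the longest autocorrelation, probably because the noise itself is slow. I wouldn't predict seconds, as vmPFC values can differ twofold between acquisitions.

Experience across labs is mixed, so look at your own data. Plot decay against temporal signal-to-noise ratio (tSNR, the mean before denoising over the temporal standard deviation), and compare the regions using voxels of similar tSNR. Then regress tSNR out within your dataset and within an independent one, and correlate the leftover maps before interpreting them.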